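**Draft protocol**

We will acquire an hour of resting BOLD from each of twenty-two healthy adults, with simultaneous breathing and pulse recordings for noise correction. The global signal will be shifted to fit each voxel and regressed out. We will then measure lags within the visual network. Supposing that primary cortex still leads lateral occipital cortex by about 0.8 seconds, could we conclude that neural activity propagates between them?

**Comments**

Reviewers will ask about cardiac and respiratory noise, which your recordings already address. My concern is the inference that whatever survives a cleanup must belong to the process of interest. Subtracting one signal does nothing to a delay built into the measuring system, which acts on every signal passing through.

Local vessels are part of your measuring system. If the lateral region's vessels respond more slowly, its network fluctuations will remain late, and you could report propagation between neurons that were active together.

That result alone would therefore not support the claim. Such lags most likely reflect regional hemodynamic response timing more than blood arrival, and can follow a synchronous trigger. As results elsewhere are mixed, please test this directly:

1. Before regression, map lags against the gray matter mean.
2. Add a wide-field checkerboard, 6 seconds on and 24 off, and map lags against the activated region's mean.
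3. Center the checkerboard and network maps, correlate each with the global map, and test Fisher-transformed values across participants. Agreement would mean that no traveling trigger is required.
4. Subtract the global lags as an approximate correction, and consider propagation only for what remains.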